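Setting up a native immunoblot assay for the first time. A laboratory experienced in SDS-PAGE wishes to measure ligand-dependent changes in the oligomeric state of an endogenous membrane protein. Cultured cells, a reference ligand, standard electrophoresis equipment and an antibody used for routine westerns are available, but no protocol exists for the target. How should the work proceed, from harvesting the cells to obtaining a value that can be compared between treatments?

Start with blue native PAGE and measure the fraction of target in each oligomeric band. First establish that the antibody works natively by comparing control with knockout or knockdown lysate, since specificity on SDS blots may not carry over. Background near the top of a heavily loaded lane can pass for a large oligomer, so repeat this check with your final detergent and load.

Harvest a 10 cm dish in cold PBS and divide it for a detergent screen. Solubilise for 30 minutes on ice in 50 mM Bis-Tris at pH 7, 50 mM NaCl, 10% glycerol and protease inhibitors, comparing 1% and 2% digitonin with 0.5% and 1% DDM at about 2 mg/mL protein. Clear at 20,000 g for 30 minutes at 4°C. Choose the mildest condition that extracts most of the target and gives discrete bands, then fix that detergent-to-protein ratio.

Add Coomassie G-250 to a quarter of the detergent concentration, without SDS or heating. Load 10 to 30 µg on a 3 to 12% native gel that fits your tank, alongside native markers. Run cold at 150 V, reducing cathode dye from 0.02% to 0.002% a third of the way through. Wet transfer to PVDF, fix in 8% acetic acid for 15 minutes, destain with methanol, rinse, block and probe. If signal is poor, soak the next gel in 0.1% SDS for ten minutes before transfer.

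Compare vehicle with reference ligand, starting at a known active dose and duration, and keep ligand in the wash and lysis buffers. From unsaturated images, divide background-subtracted oligomer signal by total specific signal in each lane. Count only bands that disappear with knockout or fall with knockdown, since including others distorts the fraction and shrinks ligand effects. Compare treatments on the same gel across at least three independent experiments, with a dilution series to check linearity and an SDS blot to check abundance and extraction.

Treat this value as a relative index, because antibody access can differ between states, and avoid assigning stoichiometry from markers alone, since bound detergent and lipid add mass. If every detergent disrupts the complex, crosslink intact cells with 0.25 to 1 mM DSS and compare treatments by SDS-PAGE.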